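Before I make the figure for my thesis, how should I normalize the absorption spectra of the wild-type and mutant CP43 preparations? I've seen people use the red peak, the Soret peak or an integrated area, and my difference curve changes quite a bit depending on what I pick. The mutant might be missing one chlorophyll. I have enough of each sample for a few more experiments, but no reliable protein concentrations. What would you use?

I'd use the integrated Qy area, about 630 to 720 nm, scaled to the number of chlorophylls. Area is roughly conserved when bands shift or broaden, whereas peak heights aren't, and the Soret includes carotenoid absorption.

Subtract the baseline near 750 nm, then set the wild type to 13 and the mutant to 12. This assumes the loss, so the resulting one-chlorophyll difference cannot prove it. Show the equal-area version too, and focus on features that survive both.

Spend your spare sample on pigment HPLC in triplicate, since the expected change is only 8%. Chlorophyll per β-carotene helps if carotenoid binding is unchanged, but loose carotenoid may carry over unequally and skew it. If you see carotenoid-shaped differences below 520 nm, first check that they survive gently repurifying both samples. If carotenoid content still differs, measure chlorophyll per protein using amino acid analysis, provided both preparations are pure.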